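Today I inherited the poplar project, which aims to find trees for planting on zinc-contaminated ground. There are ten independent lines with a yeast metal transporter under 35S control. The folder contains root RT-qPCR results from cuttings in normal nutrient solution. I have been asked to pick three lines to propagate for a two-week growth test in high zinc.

I could sort the spreadsheet now, but none of these roots had experienced excess zinc. Stress might weaken 35S activity or destabilize the yeast transcript. I would then blame the transporter for failing when it was barely expressed. I have no evidence that zinc does this, so I need to look.

I will put all ten lines and untransformed poplar in normal and high-zinc solution, matching the growth test's dose and cutting age. I need at least three independent root pools per condition, taken within those two weeks, and references that zinc does not shift.

My calculation is ΔCt = Ct(transgene) − mean Ct(references). The three lines with the lowest ΔCt in high zinc get propagated, wherever they stood before. I will also record retention, 2^−(high-zinc ΔCt − normal ΔCt), to put beside growth.

If one line falls by more than replicate noise, I will suspect its insertion and use another. If several fall, I cannot trust a negative growth result, and I will try an unrelated reporter with the same promoter and terminator before redesigning anything.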